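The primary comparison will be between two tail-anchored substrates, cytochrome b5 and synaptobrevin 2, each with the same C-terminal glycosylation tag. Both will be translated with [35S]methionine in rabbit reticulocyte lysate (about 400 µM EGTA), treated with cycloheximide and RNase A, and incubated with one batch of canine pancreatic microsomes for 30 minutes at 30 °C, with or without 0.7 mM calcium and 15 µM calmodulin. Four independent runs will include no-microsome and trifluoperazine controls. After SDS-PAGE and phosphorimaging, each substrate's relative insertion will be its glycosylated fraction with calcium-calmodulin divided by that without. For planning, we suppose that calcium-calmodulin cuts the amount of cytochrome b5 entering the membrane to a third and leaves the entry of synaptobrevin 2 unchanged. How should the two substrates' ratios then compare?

I am using glycosylation as a stand-in for insertion, since the tag can only be modified once the C-terminus reaches the lumen. If the total labelled protein stays the same, cutting entry to a third should cut the glycosylated fraction to a third. Translation is stopped before the treatment, so calcium cannot change how much substrate is made, and roughly 0.3 mM calcium in excess of the EGTA is ample to load 15 µM calmodulin.

Could calcium-calmodulin inhibit glycosylation itself, leaving inserted protein unmarked? To mimic the supposed effect, it would have to remove about two thirds of the modification. That seems unlikely, because calmodulin stays outside the vesicles, while the oligosaccharyltransferase active site faces a lumen that normally holds calcium at this sort of concentration. Both substrates also carry the same tag and use the same microsomes, so general inhibition would lower both ratios. A synaptobrevin 2 ratio near one would therefore argue directly against it.

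I also wonder about the denominator, since calcium-dependent proteolysis or protection by calmodulin could change how much uninserted protein survives. Hiding a threefold effect would require losing about two thirds of the total cytochrome b5 signal specifically in the treated sample. That is unlikely in 30 minutes, and it would be obvious from the summed band intensities.

I therefore expect a relative insertion of about 0.33 for cytochrome b5 and about 1.0 for synaptobrevin 2, a roughly threefold difference. For illustration, cytochrome b5 might fall from 45% to 15% glycosylated while synaptobrevin 2 stays at 30%. Their different baseline efficiencies cancel because each is divided by its own untreated value. The no-microsome lanes should lack the glycosylated band, and trifluoperazine should move the cytochrome b5 ratio back towards one if calmodulin is responsible.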